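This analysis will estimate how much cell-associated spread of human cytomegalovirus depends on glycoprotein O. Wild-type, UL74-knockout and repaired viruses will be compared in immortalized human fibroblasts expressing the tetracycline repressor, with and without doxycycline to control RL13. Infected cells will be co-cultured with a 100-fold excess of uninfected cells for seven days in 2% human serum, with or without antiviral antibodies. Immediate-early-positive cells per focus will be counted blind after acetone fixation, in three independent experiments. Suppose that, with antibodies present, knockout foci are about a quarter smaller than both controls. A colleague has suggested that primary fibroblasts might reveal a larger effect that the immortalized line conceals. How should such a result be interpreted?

The obvious reading is that glycoprotein O makes a modest contribution to cell-associated spread. Antibodies suppress the cell-free route, and the repaired virus ties the deficit to UL74.

The immortalized line could conceal a larger effect if it offered a route of spread that bypasses glycoprotein O and is missing from primary cells, or if foci reached a size limit that held back the controls. Neither is likely. Immortalized fibroblasts generally retain the entry pathways of their parent cells and support the full viral cycle, while a 100-fold excess of uninfected cells leaves room for expansion. Any general difference in permissiveness is shared by all three viruses and should largely cancel in the ratio. Primary cells would also lack the repressor needed to control RL13.

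The first reading therefore holds, and a repeat in primary cells is not needed to accept it. We will report, with the RL13 condition specified, that losing glycoprotein O reduces cell-associated focus size by about 25% in these fibroblasts, with most spread continuing without it.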